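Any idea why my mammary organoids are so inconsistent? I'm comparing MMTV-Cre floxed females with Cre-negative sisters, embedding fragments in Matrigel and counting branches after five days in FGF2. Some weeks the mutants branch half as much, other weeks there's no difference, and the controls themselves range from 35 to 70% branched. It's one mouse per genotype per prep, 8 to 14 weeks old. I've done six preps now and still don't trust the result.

My best bet is mouse-to-mouse variation, especially estrous stage and age, with prep differences on top. With one mouse per genotype, either can mimic or hide a phenotype. Mosaic MMTV-Cre deletion could also explain the weeks with no difference, though not the spread in your controls.

Narrow the age to 10 to 12 weeks, stage by vaginal cytology, and collect everyone at the same stage. Use two or three mice per genotype per prep, processed in parallel but kept separate. Take the same glands and remove the lymph nodes.

Next, standardize the culture. Fix the digestion time, clear single cells with three or four brief spins, and plate similarly sized fragments at one to two per microliter. Use one lot of growth factor reduced Matrigel and single-use FGF2 aliquots at 2.5 nM. Plate on a 37°C block, since fragments that sink to the bottom spread instead of branching. Score about 100 per mouse blind, with a fixed rule such as three or more buds, and include wells without FGF2.

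For deletion, save fragments from every mouse at days 0 and 5 and measure the remaining floxed allele by qPCR. A rise during culture suggests that undeleted cells are taking over. Include some Cre-positive mice without the floxed allele too, because some MMTV-Cre lines have mammary defects of their own.

The quickest way to separate these is to run three controls on one day, splitting each animal's minced tissue into two digests. Differences between mice point to the animals, while differences between digests point to handling. If everything agrees, suspect weekly reagent changes. Also plot your six existing preps as pairs, and check deletion in any leftover material.

If it stays noisy, split organoids from one Cre-negative floxed mouse between adenoviral Cre and control virus, confirm deletion, and repeat with four or five mice. Each animal then serves as its own control.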